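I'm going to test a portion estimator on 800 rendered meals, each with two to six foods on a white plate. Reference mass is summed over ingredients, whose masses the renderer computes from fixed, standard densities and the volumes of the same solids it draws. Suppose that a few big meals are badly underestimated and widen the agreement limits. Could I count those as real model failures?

A few large negative residuals against summed references resemble a familiar artefact. When components are recorded separately from the thing observed, a slip can create a total that never existed. With real dishes, one mistyped ingredient weight makes an ordinary plate carry an enormous label, and the model is penalised for seeing it correctly.

Your setup has no such recording step. Picture and mass come from the same solids, so a large potato label means a correspondingly large potato in the scene.

Yes, count them as failures on these rendered meals, although the residuals alone won't say whether size, overlap or something else is responsible. Keep all 800, and score once against the generated labels. Report mean absolute error and the mean difference ± 1.96 standard deviations, with a plot showing the misses on big meals.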